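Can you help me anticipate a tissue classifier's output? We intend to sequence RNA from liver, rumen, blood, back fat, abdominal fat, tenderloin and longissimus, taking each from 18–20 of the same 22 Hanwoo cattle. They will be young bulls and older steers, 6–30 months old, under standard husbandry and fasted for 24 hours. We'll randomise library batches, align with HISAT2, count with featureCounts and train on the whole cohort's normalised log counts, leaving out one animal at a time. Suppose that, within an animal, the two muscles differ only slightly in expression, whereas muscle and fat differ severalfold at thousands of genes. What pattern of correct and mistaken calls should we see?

Expect nearly perfect calls for liver, rumen and blood, and almost no confusion between muscle and fat. Errors should concentrate in swaps between tenderloin and longissimus, probably with some between back fat and abdominal fat too.

Severalfold differences at thousands of genes give the classifier a large, redundant signal. Could mixing young bulls with older steers blur it? Age and castration do alter expression, and older steers have more marbling, but they would have to make muscle resemble adipose tissue across much of its transcriptome, and their effects fall far short of that. Nearly every animal also supplies every tissue, so age is balanced across the labels and cannot stand in for tissue identity.

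The two muscles are harder because their slight difference competes with ordinary variation between animals, and each held-out animal's baseline is unknown. They may still separate better than chance if that difference is consistent. Your confusion matrix should have a strong diagonal, with one blurred two-by-two block for the muscles and probably another for the fats.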